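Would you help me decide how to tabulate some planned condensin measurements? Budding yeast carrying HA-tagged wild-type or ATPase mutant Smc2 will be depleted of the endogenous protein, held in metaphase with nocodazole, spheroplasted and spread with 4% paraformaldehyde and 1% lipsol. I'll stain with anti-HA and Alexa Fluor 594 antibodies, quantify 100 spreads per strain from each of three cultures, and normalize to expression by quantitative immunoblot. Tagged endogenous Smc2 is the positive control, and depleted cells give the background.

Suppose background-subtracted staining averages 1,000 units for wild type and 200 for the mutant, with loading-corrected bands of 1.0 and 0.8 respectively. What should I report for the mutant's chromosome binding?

Dividing by expression assumes that binding rises in proportion to the amount of protein available. That suits a protein binding independently to unsaturated sites, whereas Smc2 must assemble with Smc4 and three other subunits. If those partners are limiting, extra Smc2 appears on the blot without contributing to binding, and the division overcorrects. Here, though, the stakes are small. With no correction, the mutant is at 200/1,000, or 20% of wild type, and with full correction it is at (200/0.8)/1,000, or 25%. Under proportional binding, expression would have to be about 0.2, rather than 0.8, to explain the defect.

Spreading also relies on bound protein staying with chromatin while detergent removes the soluble pool. The method was developed for yeast nuclei and suits condensin, and both strains share the same tag, arrest and fixation. Very brief contacts may be lost, so the measurement describes association retained on spreads, without distinguishing poor loading from faster release.

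I would report the mutant's chromosome binding as 25% of wild type after normalization to expression, a roughly fourfold reduction. Give separate columns for background-subtracted staining (1,000 and 200), relative expression (1.0 and 0.8), normalized staining (1,000 and 250) and relative binding (100% and 25%). A footnote that the uncorrected value is 20% will show that the conclusion does not depend on the normalization.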